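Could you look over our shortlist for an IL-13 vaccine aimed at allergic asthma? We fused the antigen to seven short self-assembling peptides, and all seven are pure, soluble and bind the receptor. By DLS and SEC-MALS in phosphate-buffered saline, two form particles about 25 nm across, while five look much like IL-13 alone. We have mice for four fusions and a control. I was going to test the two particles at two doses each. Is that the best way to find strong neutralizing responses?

I would use one dose and give the freed groups to two of the apparent monomers. A fusion can look monomeric on both your instruments yet induce substantially higher titers and better neutralization than unfused antigen. Sizing describes the protein in dilute buffer. Weak association in tissue, or contact between the peptide and antigen-presenting cells, might matter more, although both explanations remain unproven.

1. Restore all seven to the list, provided yields are adequate. They already pass on purity, solubility and native binding. Save the monomer peaks during purification. Require size only if your product must be a defined particle or its epitopes depend on oligomerization.

2. Immobilize the receptor on an SPR chip. Inject each fusion and unfused IL-13 at 200 nM for two minutes, then wash for fifteen. Plot ln(R/R0) against time, where R0 is the response at the start of the wash. The slope is −koff for simple binding. Run about six replicates, because any slowing may be slight. Slower release beyond the scatter, or a stronger receptor ELISA signal, earns credit, but its absence is no veto.

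3. If you have spare mice, put comparably dye-labeled fusion in one footpad and unfused antigen in the other. Image the popliteal nodes through at least 72 hours, comparing within animals. Stopping at 24 hours can give the opposite ranking.

4. Choose your four from these hints, the peptides' known ability to assemble, and diversity of type. Settle ties in favor of small or shielded scaffolds to limit anti-scaffold antibodies.

5. Immunize against a control of unfused IL-13 with the same boundaries, dose and adjuvant. Read neutralization, antigen titers and anti-scaffold titers.

Support for this approach is narrow, and neither dissociation nor retention is a validated predictor. Let the sera decide, then see which screening measurements agreed with them.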